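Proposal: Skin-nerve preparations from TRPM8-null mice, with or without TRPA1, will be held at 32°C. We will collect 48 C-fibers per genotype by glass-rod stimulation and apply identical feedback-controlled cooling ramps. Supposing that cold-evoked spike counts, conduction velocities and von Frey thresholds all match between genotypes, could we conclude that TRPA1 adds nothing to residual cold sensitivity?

Review: Unequal cooling would be most readers' worry, but your feedback control covers that. Mine is the step from a few dozen fibers to all fibers. A small draw often omits a rare group altogether, however powerful its members, so agreement between two draws speaks only for the abundant types.

Here an unseen group could amount to 6% of the population. TRPM8-null skin has sparse, vigorous cold responders that may depend on TRPA1, so you could be declaring equivalence falsely. Their conduction velocities and mechanical thresholds are ordinary, and matching those offers no reassurance.

A rod search of this size can miss even the touch-sensitive ones, probably through scarcity alone. Reserve it for the percentage of responders, and search both genotypes separately with ice held just above the corium. Use a 33–35°C baseline throughout, test at least 100 filaments per genotype, and report positive filaments over all those tested. Give each isolated, rewarmed unit your standard ramp. Any apparent loss of strong responders will need pharmacological confirmation, because the counts will be small.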